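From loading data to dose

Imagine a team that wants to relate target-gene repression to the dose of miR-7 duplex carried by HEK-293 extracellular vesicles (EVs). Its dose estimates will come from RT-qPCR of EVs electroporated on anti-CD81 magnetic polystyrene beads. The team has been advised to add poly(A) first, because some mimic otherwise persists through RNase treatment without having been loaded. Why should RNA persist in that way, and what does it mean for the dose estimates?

The mimic adsorbs nonspecifically to the coated beads, which bind it even when no EVs are present. Whether the antibody or the bead material holds it, and why it survives RNase, are unsettled. The consequence is clear, however. RT-qPCR includes this RNA, so the raw signal overstates the vesicular dose, while the pulsed-to-unpulsed ratio understates the effect of electroporation. Either error carries into an analysis of repression.

Poly(A) removes part of the background, whereas harsher cleanup achieves little. Treat the EV-beads with 25 µg/mL in electroporation buffer for 5 minutes at room temperature, and only then add duplex to 10 ng/µL. After the pulse, allow 45 minutes on ice in 5 mM EDTA. Wash once with 200 µg/mL RNase A in TE and digest in fresh solution, rotating for 20 minutes at room temperature. Three days in that solution at −20 °C improves the separation further, at the cost of roughly half the endogenous U6 RNA.

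The team should rank its preparations by U6-normalized miR-7 relative to unpulsed controls that were blocked, digested and frozen alike, and plot repression against that relative loading.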